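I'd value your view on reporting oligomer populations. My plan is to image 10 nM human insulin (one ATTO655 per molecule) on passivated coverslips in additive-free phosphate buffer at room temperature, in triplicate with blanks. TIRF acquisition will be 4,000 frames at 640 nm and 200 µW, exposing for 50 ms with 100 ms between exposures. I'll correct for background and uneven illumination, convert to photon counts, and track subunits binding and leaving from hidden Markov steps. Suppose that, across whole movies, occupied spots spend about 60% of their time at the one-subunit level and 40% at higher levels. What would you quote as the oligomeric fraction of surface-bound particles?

Counting subunits from intensity steps works best on sparse, immobilised complexes whose labels emit independently and about equally. Following assembly adds the requirement that labels stay bright for longer than subunits stay bound.

Bleaching or blinking could violate that requirement by making a dimer look like a monomer. Many dyes need oxygen scavengers and triplet quenchers, but ATTO655 is an unusually photostable oxazine that performs well in plain aerated buffer. Its pronounced redox blinking is promoted by reductants, which are absent here. Assuming a field 50–100 µm across, 200 µW gives roughly 2–10 W/cm², which is gentle illumination. Exposure totals 200 seconds over ten minutes, and a subunit bound for 30 seconds receives only ten seconds of light. Turning a true 50% into 40% would require roughly a fifth of oligomer time to be misclassified. That is unlikely for exchanging subunits, although the longest-lived particles could suffer some bleaching.

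Quenching could also make brightness non-additive. The strongest amino acid quencher of ATTO655 is tryptophan, which insulin lacks. Tyrosine and dye-to-dye contacts could cause some dimming, but this would mainly blur the assignment of larger oligomers. It matters here only if they fall to the one-subunit level.

Finally, unrelated monomers could share a diffraction-limited spot. For random overlap to explain 40%, there would need to be about one molecule per resolution area, a crowded image quite unlike discrete spots on a passivated surface.

The figure to quote is therefore about 40% oligomeric, defined as the time-weighted fraction of occupied surface spots containing two or more labelled subunits, with the spread across triplicates. Agreement between early and late frames would be a useful supporting check. The figure describes surface-bound particles and should not be extended to the solution, where insulin at 10 nM should be overwhelmingly monomeric.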